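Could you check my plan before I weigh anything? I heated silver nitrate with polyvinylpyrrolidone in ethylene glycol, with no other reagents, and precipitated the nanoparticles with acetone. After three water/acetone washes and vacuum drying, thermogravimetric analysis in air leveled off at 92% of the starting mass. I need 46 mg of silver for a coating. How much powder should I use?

The usual approach is to count the residue as silver, which fails if something else in the powder survives heating. That can happen when particles are reduced with sodium borohydride and collected with acetone. The resulting sodium borate can precipitate with them through repeated washes and then stay in the pan, making even a level trace only an upper bound on silver.

Your reducing agent was ethylene glycol, and none of your reagents contains boron or sodium. No borate can have formed. The polymer and any leftover glycol are lost on heating in air, so the ordinary reading applies.

1. Take the silver fraction as 0.92, from the final plateau after the polymer has burned away.
2. Divide your target by that fraction: 46 mg / 0.92 = 50 mg.
3. Weigh out 50 mg, keeping the powder as dry as the portion you analyzed, and disperse it in your coating mixture.

You need no borate correction, and you have no reason to add a diffraction scan or a desalting step to deal with it.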